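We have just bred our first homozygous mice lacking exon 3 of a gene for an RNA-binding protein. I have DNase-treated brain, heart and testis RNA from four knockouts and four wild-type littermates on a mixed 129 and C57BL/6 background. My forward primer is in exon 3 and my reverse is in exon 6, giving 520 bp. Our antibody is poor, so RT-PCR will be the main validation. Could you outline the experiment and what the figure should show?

Your knockout lanes may contain a 520 bp band even if the deletion is perfect. Spliced mRNAs sometimes re-enter the genome as retrocopies, and a transcribed copy retaining both primer sites gives a normal-sized product despite DNase treatment. This happens with mouse Rap1a. Its frequency across genes is not established, so check yours before predicting the gel.

1. Begin with the search, which determines everything else. Query the C57BL/6 and 129 assemblies with the spliced mRNA and collect intronless matches, even those within other genes' introns. A missing expression record does not show that a copy is silent.

2. Compare each copy with the parent along its whole length, untranslated regions included. Select an enzyme that cuts only the parental amplicon. If none exists, move the primers so that their 3' ends rest on distinguishing bases.

3. For each tissue and genotype, load cut and uncut product side by side. Wild types expressing both sources should show fragments plus a full-length band, and knockouts should show only the full-length band. The missing fragments are your evidence. Include pure parental product to demonstrate complete digestion, and remember that parent-copy heteroduplexes can resist cutting.

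4. Sequence several cloned knockout products, since one band can hide several copies. Trace the variants to genomic loci to separate them from polymerase errors. Authentic parental clones suggest contamination, a genotyping mistake or incomplete deletion.

5. Show that the products disappear when reverse transcriptase is omitted. To ask whether a copy produces its own capped RNA, add cap-dependent 5' RACE.

6. Run primers in exons 2 and 6 to detect parental transcripts that skip exon 3.

If no transcribed copy matches your primers, the figure should show ordinary blank knockout lanes. If one does, report it without assuming that it is inert or that it compensates, because RNA alone establishes neither protein production nor function.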